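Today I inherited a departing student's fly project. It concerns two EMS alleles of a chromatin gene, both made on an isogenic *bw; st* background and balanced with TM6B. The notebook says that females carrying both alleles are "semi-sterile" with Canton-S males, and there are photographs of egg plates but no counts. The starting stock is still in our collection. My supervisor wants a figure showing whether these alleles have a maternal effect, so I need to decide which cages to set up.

An unhatched egg counts the same whether it stopped before its first division or hours later, so equal hatch rates can conceal different failures. That matters here because the *bw; st* stock can lose roughly half its eggs without any mutagenesis, apparently in cycle 1. The evidence for this is slim and the cause unmapped, so I must check our copy and cannot just deduct that loss.

That means three cages, all with Canton-S fathers. One gets the two-allele females, in which unrelated induced mutations should complement. One gets their TM6B sisters, my working standard for healthy hatching. The last gets starting-stock females, which expose recessive defects the balancer would cover. With only the sisters I could overstate the phenotype, and with only the starting stock I could miss it.

For the first panel, I'll hold 300 to 400 eggs from each cage at 25°C for 48 hours and plot one minus the unhatched proportion. If the controls clearly disagree, that panel cannot prove a partial effect.

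For the second, I'll take short lays, fix at around 50 and 90 minutes, and DAPI-stain 150 or more eggs per cross. I'll assign cycles as 1 + log2(nuclear count) up to cycle 8, then go by nuclei at the periphery. Cycle becomes the outcome of an ordinal logistic model with genotype and collection time as predictors. I'll rank the three pairwise P values from lowest to highest and hold them to 0.0167, 0.025 and 0.05, stopping when one misses.

The third panel carries the argument. I'll locate the background arrest by comparing the controls, drop embryos stalled there from all cages, and rerun the model. Both versions stay in the figure, labelled with the proportions dropped.

I am looking for controls that converge and a mutant that stays apart from both. If the mutant tracks the starting stock, background suffices. An effect at the very stage I dropped would be invisible, and finding it would take outcrossing or a rescue transgene.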